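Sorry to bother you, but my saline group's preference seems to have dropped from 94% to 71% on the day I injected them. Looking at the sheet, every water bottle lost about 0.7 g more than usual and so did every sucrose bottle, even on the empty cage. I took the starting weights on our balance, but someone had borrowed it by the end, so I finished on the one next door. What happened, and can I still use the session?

The second balance almost certainly reads about 0.7 g lower than yours, and the session is probably usable. Adding the same false loss to both bottles pulls preference towards 50%. For example, 1.25 g of sucrose solution and 0.08 g of water gives 94%, but adding 0.7 g to each gives 71%. Extra dripping is possible, though less likely to be so uniform.

1. Weigh a few sealed bottles spanning your usual weights on both balances, zeroing each first. A 0.7 g gap confirms the cause. If the gap varies with weight, correct each bottle accordingly.

2. Add the gap back to the final weights in every group, then apply your usual spill correction. Alternatively, subtract that day's empty-cage loss, which covers both balance error and spillage. Don't do both, or you'll correct twice.

3. If the balances now agree, use the empty-cage subtraction, since dripping or a temporary zero error would have affected those bottles too.

4. Recalculate preference, keeping the raw weights and noting the correction. A return to about 94% means there's no sign that saline lowered it.

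Repeat the session if the corrected intakes are no bigger than the scatter in the correction. In future, weigh a sealed reference bottle with each set of readings to catch any shift immediately.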